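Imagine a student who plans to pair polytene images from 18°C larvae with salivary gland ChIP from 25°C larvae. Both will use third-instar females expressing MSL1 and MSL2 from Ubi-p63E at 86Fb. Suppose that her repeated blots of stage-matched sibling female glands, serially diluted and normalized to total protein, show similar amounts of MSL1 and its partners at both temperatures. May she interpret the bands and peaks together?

Yes, she may. Pooling across temperatures becomes a dosage problem when protein abundance changes, as it does in adult msl-1-null females, where these two transgenes yield more protein at 18°C than at 25°C. But look at what she has in hand. Her blots cover the tissue, sex and stage used in both assays, and the amounts agree. The adult effect does not override that measurement. She should keep the cool cultures for spreads and the warm ones for ChIP, and analyze the results together without adjusting for dosage.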